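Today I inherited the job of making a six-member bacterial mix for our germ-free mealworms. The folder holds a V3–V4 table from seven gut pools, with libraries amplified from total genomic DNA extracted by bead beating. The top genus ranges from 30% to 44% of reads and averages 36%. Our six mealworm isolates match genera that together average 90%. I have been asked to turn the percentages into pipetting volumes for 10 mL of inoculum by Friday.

Ribosome content per cell varies among taxa and with growth, so a 16S table made from reverse-transcribed RNA can be a poor guide to cell numbers. Copying one can oversupply a member enough to harm the host. Does that apply here? These libraries came from genomic DNA, so ribosome content never entered the counts. I can use the table as requested.

The leader's share is 36/90, or 40%, which is inside its surveyed range. I need no extra members. It gets 4 mL, and each remaining strain gets 10 mL multiplied by its mean percentage divided by 90. I will grow them separately, equalize viable densities in nutrient-free buffer, and take the total dose from plate counts of the colony's bran.

Dead cells and gene copy number still affect DNA, and success with such recipes varies between labs, so the routine check stays. I will compare survival and weight across replicate dishes with germ-free and natural-community controls, and culture survivors' guts. I can start the cultures tomorrow.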